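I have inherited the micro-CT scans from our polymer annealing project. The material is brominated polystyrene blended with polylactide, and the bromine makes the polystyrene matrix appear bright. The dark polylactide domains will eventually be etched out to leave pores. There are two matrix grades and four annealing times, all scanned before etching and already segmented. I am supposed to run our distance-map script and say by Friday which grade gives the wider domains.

Before running anything, I should look inside the dark domains. Coarsening can strand matrix droplets there, and the script will take them for walls, with X-rays just as with fluorescence. One central speck can halve a diameter despite flawless segmentation. If only one grade traps them, I could report a false difference.

I'll label bright components in 3D, reassign fully enclosed islands to the dark phase in a copy, and measure both versions for every scan. This fix rests mainly on geometry, so I'll check it against hand-drawn widths that ignore the droplets.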